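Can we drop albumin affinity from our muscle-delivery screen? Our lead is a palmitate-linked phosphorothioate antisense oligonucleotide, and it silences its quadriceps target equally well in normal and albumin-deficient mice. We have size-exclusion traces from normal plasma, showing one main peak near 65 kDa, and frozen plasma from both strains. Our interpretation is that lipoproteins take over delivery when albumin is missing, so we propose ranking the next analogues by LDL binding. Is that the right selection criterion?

Not yet, because that choice assumes a carrier you have not identified. Without albumin, your compound may well remain at 60–80 kDa. Its backbone binds proteins independently of palmitate, and histidine-rich glycoprotein (HRG) is a tight binder that elutes near albumin. You could end up optimizing for particles that carry little drug.

1. Measure Kd by fluorescence polarization with 2 nM probe, both with and without palmitate. Include albumin, HRG, transferrin, HDL and LDL.

2. Rank carriers by w = C/Kd, where C is the molar concentration of binding sites. Each share is roughly w/(1 + Σw). This step matters most. For illustration, 0.1 µM LDL with a 4 nM Kd weighs 25, while 1 µM HRG at the same Kd weighs 250, assuming one site each. Albumin, abundant but weaker, weighs around 2,000.

3. Remove albumin and adjust the rest to their measured levels in deficient plasma, where many proteins roughly double. Sum the shares within each elution window. Doubling both remaining examples still leaves HRG ahead tenfold.

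4. Run both whole plasmas on the column, with free probe and unconjugated controls. Titrate each plasma to compare overall affinity.

5. Selectively deplete the suspected carrier, look for loss of the peak, and add the carrier back. Elution position cannot distinguish similarly sized proteins in either strain.

6. Test transport separately, for example by measuring muscle potency without caveolin-1 or FcRn. Preserved potency without albumin may reflect a substitute carrier, so it does not show that albumin is normally irrelevant.

Keep albumin in the screen until you have these answers. The knockout evidence is limited to one conjugate, and HRG remains a candidate. The weights are only an equilibrium guide, and columns can lose rapidly dissociating complexes. Repeat the profiles at your dosing concentrations too, because scarce carriers may saturate.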